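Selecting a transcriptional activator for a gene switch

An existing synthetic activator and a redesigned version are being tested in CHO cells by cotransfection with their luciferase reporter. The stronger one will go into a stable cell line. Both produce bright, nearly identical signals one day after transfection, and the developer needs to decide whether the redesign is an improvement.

Retest while the reporter can still respond. Given abundant protein and 24 hours, a weaker activator can match one about three times as potent. Move lysis to roughly 9 hours after adding the DNA mix, or test doubling effector doses starting near 6 ng in 24-well format, with reporter and total DNA fixed. The best time is unproven here, so use a condition where both signals clear background and have not leveled off. Divide each by its neutral control, then divide new by old, confirming similar protein levels before choosing.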